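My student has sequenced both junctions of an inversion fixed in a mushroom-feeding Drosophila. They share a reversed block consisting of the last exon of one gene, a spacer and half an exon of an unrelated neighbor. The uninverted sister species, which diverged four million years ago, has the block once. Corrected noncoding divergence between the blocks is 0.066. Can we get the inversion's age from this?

Yes, you can. Copy divergence overstates an inversion's age when the break falls between older tandem duplicates, which typically leaves a complete gene at each end. Your block contains scraps of unrelated genes and the spacer between them, as expected when repair of staggered breaks creates the duplication and inversion together.

Apply the ordinary clock, T = K/(2r), with r = 0.011 per site per million years. That gives 0.066/0.022, or about three million years, which fits an origin after the sister species diverged. Report that age with its uncertainty.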